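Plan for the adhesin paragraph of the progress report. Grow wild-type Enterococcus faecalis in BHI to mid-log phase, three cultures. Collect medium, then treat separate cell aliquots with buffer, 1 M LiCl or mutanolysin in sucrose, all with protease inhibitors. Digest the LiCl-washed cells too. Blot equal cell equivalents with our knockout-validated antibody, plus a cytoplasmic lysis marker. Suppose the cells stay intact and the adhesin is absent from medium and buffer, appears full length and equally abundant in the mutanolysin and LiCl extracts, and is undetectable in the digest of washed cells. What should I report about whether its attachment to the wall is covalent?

Mutanolysin release alone would tempt me to say the adhesin is sortase anchored, but digesting peptidoglycan frees whatever is attached to it, however it is held. The salt result is what discriminates. Molar LiCl disrupts ionic and other weak interactions and cannot break an amide bond to a wall cross-bridge, yet here it would release as much protein as digestion does.

Could the cells be cutting their own wall during the wash? E. faecalis has active autolysins, and protease inhibitors would not stop its glycosidases. But freeing the entire population that way should take extensive wall damage, which fits poorly with cells remaining intact and nothing appearing in the buffer control. I would also expect attached wall fragments to give a smear or ladder. Proteolytic shedding, by gelatinase for instance, is similarly unconvincing, since the protein is full length, the medium is empty, and cleavage would have to run to completion only in salt despite the inhibitors.

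Might I be missing a second, covalently anchored pool? That is what the digest of washed cells tests. An anchored fraction would survive LiCl and then emerge with mutanolysin, and I would be seeing none. The equal yields from the two extractions agree with that. A trace below the blot's sensitivity remains possible, which affects my wording but does not call for another experiment.

I also need the band to be the right protein from the right compartment. The knockout validation settles identity, and the cytoplasmic marker shows that I am not simply collecting an internal pool from broken cells.

If all three cultures behave this way, I will be confident enough to state it plainly. I will report that, in mid-log cells grown in BHI, the adhesin is noncovalently associated with the cell wall, being extracted at full length by 1 M LiCl with no covalently anchored fraction detectable afterwards.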